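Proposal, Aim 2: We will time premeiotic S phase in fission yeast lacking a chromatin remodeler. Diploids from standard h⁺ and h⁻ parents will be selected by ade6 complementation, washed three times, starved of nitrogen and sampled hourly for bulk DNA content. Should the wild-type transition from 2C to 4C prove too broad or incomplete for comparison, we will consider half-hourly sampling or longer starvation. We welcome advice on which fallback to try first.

Review: Both fallbacks assume a single population that is merely slow. A smeared, unfinished transition can also come from several kinds of cell being measured together, especially when selection has left the relevant trait free to vary. Extra time points then describe the mixture more finely without separating it.

In this aim, diploidy is selected, but mating-type expression is not. Even wild-type cultures of this kind contain cells that express one type or that mate, and ongoing mat1 switching is the probable reason. The former should linger at 2C, and the latter inflate the upper peaks. You could mistake a difference in their abundance for a change in S-phase timing.

The next thing to try, and preferably the first, is a different diploid. Put the remodeler deletion into mat1-P and mat1-M parents that each carry the nonswitching H1Δ17 mutation. Tag one mat1 allele with linked natMX and the other with hphMX, reserving a third marker for the deletion. Mate, select with both drugs the following day, and starve cultures from fresh colonies, treating wild type identically. Expect a more uniform population, though tight synchrony is not guaranteed. Choose the sampling interval after seeing that wild-type profile.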